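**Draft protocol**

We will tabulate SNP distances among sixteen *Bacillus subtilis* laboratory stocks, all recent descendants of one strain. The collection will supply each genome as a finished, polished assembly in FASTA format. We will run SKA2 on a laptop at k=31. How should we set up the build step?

**Comments**

Too much divergence can defeat split k-mer matching, but these stocks are close relatives.

Any automatic admission rule can also hide real findings that lack the required property, as when FragPipe 22.0 drops identified sugars from a library because a database doesn't list them. With 20× reads, SKA2's default minimum of five copies per k-mer can remove most SNPs, making isolates seem too similar unless `ska cov` is used to choose a lower cutoff, around 3.

That requires read counts to be filtered. Your inputs are assemblies, to which the count filter doesn't apply, so the ordinary procedure is right.

1. List the sixteen FASTA files with their sample names.
2. Run `ska build` at k=31, leaving other settings alone.
3. Run `ska distance` and tabulate the results.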